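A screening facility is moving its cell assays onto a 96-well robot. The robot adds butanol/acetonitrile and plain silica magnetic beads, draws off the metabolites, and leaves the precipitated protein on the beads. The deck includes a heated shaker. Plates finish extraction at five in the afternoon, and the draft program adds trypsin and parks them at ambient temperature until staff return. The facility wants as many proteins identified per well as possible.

**Question 1. Which programmed step should change, and to what?**

Replace the overnight hold, because a short, hot digest should identify roughly a quarter more proteins from these aggregates. Per 100 µg of protein, dispense 100 µL of rapid digestion buffer with 5 mM TCEP and 20 mM chloroacetamide. Add 4 µg of heat-stable rapid trypsin, seal, and shake at 1,000 rpm and 60 °C for 60 minutes. Transfer the supernatant, add 50 µL of 2.5% trifluoroacetic acid, and desalt.

**Question 2. Would monitoring missed cleavages expose the draft program's weakness?**

No, and it could even favor that program. The measure describes peptides that left the beads and ignores any protein that stayed behind.

**Question 3. How should the facility validate the change?**

Support for it is narrow, so run about four wells per program on this robot at equal protein input. Choose by protein and peptide counts, sequence coverage and reproducibility. Because enzyme, dose, buffer and temperature all differ, the outcome will judge each program as a whole.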